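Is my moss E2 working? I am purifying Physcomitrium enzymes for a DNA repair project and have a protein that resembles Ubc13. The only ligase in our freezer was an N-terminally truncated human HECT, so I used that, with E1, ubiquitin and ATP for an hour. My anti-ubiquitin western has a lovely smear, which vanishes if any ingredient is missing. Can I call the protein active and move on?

Smears arise whenever ubiquitin conjugates of many sizes accumulate, whichever protein carried the ubiquitin. A HECT ligase has its own catalytic cysteine, and truncated HUWE1 can produce a smear that depends on an E2 variant incapable of being charged. Whether other HECTs do so is unknown, so test yours.

Mix 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP in magnesium buffer for up to ten minutes at room temperature. Leave out ligase and any Mms2/UEV partner, which can deplete the thioester. On a nonreducing gel, you want a band about 8.5 kDa above the E2 that disappears with DTT.

Most importantly, repeat your western with an equal amount of folded, unchargeable catalytic Cys-to-Ala mutant. Charging plus a cysteine-dependent smear supports transfer. A smear with both proteins leaves the question open.

Since yours resembles Ubc13, run ligase reactions with and without its variant partner, ideally with a compatible RING too, because the partner can change the outcome. Before calling any combination inactive, look for monoubiquitination and free chains, including di-ubiquitin near 17 kDa.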